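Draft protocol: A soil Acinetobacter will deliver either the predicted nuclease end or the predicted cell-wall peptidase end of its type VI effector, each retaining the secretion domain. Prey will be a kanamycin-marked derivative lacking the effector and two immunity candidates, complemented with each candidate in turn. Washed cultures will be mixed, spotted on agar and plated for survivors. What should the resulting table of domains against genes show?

Comments: The protocol uses the maker of a harmful product as the sole judge of its potency. A maker may remain tolerant after its recognised resistance genes are gone, and then tests of the product and of those genes both come back blank.

Ideally, each domain's row will show killing relieved by one gene. If this derivative tolerates the peptidase, however, that row will show survival throughout and one gene will have no partner, inviting you to dismiss both. There is limited precedent in Aeromonas, where the cause is unknown, and in Vibrio. For Acinetobacter it needs checking.

Self-competition alone can miss a working toxin and its immunity protein, so unless both rows resolve, extend the protocol:

1. Express each domain in E. coli to test susceptibility, giving the peptidase a periplasmic signal and using the secretion domain alone as a control. Try another species if necessary.
2. Delete all the attacker's antibacterial effectors. Require continued Hcp secretion and no more killing than by a secretion-deficient mutant.
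3. Restore the full effector or each truncation, verifying secretion and killing by the full protein.
4. Challenge both species, carrying vector, either gene or both, initially at four attackers per prey for four hours.
5. Assign pairs by specific rescue, recording any domain that kills only foreign prey as prey-dependent.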